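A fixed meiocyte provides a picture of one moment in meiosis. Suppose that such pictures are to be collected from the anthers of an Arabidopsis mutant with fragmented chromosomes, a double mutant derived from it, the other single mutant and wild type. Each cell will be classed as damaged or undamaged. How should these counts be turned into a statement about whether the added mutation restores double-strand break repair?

Take the deciding count after sister chromatids have separated, at anaphase II. This follows from what a spread can record.

Let A be the fraction of cells visibly fragmented at metaphase I to anaphase I. Let h be the fraction of the remainder that show fragments only after sisters part. If damaged cells stay damaged and all cells progress, the fragmented fraction at anaphase II is

B = A + h(1 − A).

Reading 1 − A as successful repair assumes that h is zero. A larger first-division sample sharpens A but says nothing about h. In male Arabidopsis mnd1 dmc1, 1 − A is a large minority while B is nearly one, so h is large.

For other combinations, its size cannot be assumed. Measure A and B in the same individuals, with the controls alongside, and take B clearly above A to mean that meiosis I overstates rescue. Exclude unequal distributions of whole chromosomes from the damage count, and record chromatid links too. Provided that breaks formed, conclude repair from the absence of fragments and links at anaphase II.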